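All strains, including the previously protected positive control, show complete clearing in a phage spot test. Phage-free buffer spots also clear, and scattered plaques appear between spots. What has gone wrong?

Most likely a phage has contaminated something shared, with the buffer the first suspect. Scattered plaques point to phage rather than a chemical, and clearing of your protected control suggests an unrelated phage or an escape mutant. This run can't tell you anything about protection.

Using fresh materials and a culture from the freezer stock, set up these plates, swapping in one old component at a time:

- Pour an all-fresh lawn and leave it unspotted. It should be clean. If it isn't, suspect the stock, pipettes or bench.
- Spot old and fresh buffer on separate lawns, and dilute the old buffer tenfold in series. Individual plaques on dilution confirm phage, whereas clearing that simply fades suggests detergent or another inhibitor.
- Pour unspotted lawns with the old culture, broth, top agar or salts. Plaques identify a contaminated component. If these are clean, the stray plaques probably came from splashes or liquid running across wet plates.

Meanwhile, discard the working solutions, clean the bench and pipette barrels with a suitable disinfectant such as fresh 10% bleach followed by water, and use filter tips and single-use aliquots. Ethanol alone is unreliable against phages.

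Repeat with dried plates, spotting buffer first. If the buffer is clean but the protected control still clears at high dilutions, return to an archived phage stock and verify that strain.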